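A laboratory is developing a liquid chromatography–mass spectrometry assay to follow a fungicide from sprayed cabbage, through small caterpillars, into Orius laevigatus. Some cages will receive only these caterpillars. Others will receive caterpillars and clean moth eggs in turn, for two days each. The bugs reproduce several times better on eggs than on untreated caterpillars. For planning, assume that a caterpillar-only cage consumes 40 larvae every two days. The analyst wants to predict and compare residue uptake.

Question 1. Will the rotating cages ingest half as much fungicide?

Answer. They will probably ingest much less. Begin with fecundity on each food alone: the wide gap marks caterpillars as poor food. Bugs confined to them stay hungry, whereas bugs recently given eggs seem to coast on reserves and take only about a third as many, despite having no other prey. Exposure shrinks both because there are fewer caterpillar days and because less is eaten on those days.

Question 2. What figures should the analyst plan around?

Answer. Consumption per caterpillar period is r × B, where B is the caterpillar-only figure and r starts at 0.3. This gives 12 larvae per cage. Overall relative intake is r × f, with f the share of time on caterpillars, giving 0.3 × 0.5 = 15%. That also approximates relative dose if larvae are drained equally thoroughly. Serving both foods together would call for r near 0.1. Larvae must still be offered in excess, and rearing must cover the full number offered.

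Question 3. What must be checked before low residues are attributed to faster breakdown?

Answer. Actual feeding must be measured, since these ratios come from very limited evidence. Pilot several cycles with equal larval numbers across treatments, starting half the rotating cages on each food. Count remaining larvae at every swap, log predator deaths, and correct for escapes and natural deaths using bug-free cages. Then calculate r as corrected consumption per caterpillar period divided by B.

Include each food alone, no prey, and eggs rotating with no prey. If the last group performs as well as the egg–caterpillar group, the larvae supply little nutrition. Retain caterpillars alone as the worst case, remembering that a reduced dose can still harm. Remeasure r for longer gaps, better or preferred prey, or predators with smaller reserves.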